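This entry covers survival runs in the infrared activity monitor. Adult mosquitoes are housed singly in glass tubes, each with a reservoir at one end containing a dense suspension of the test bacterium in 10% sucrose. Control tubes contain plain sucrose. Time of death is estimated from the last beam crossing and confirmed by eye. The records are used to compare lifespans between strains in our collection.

1. Fit a sterile water wick at the opposite end, including in controls, and refresh it daily. Otherwise the monitor times the combined effects of infection and water restriction, which plain-sucrose controls never experience.
2. Run matched tubes with a dry wick for every treatment, using the same cohort. Water can extend life far more with a mild strain than with a virulent one, so no single correction works. Effect sizes in tubes are uncertain, and this comparison measures them.
3. Renew all reservoirs together, and give exposed insects no clean sugar, which would let them bypass the bacteria.
4. Plate about six guts per group from spare tubes on selective agar at 24 to 48 hours, because water may reduce intake. Look for at least four positives in exposed groups and none in controls. Count again later to detect clearance.
5. Subtract median survival without water from median survival with it, and test the strain-by-water interaction, allowing for monitor and cohort. Report the conditions separately, since pooling would blur the strain differences.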